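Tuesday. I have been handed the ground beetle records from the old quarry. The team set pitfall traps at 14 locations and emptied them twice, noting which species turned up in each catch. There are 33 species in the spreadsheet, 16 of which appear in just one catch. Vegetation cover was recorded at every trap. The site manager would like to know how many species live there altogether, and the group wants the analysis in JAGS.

Normally I would fit a data-augmented occupancy model, check R-hat, and run longer if needed. The weakness of that routine appears when a survey has missed almost nothing. With a Beta(0.001, 1) inclusion prior in JAGS, the inclusion indicators may then barely move, leaving R-hat for richness above 1.5, even infinite, after very long runs.

Could that be my situation? Nearly half these species were caught once, with only 14 locations and two collections. This list is far from complete, so I have no reason to expect that sticking. The ordinary routine will do.

First I'll pad the data with all-zero species and sum the indicators to get N. Inclusion probability gets Beta(0.001, 1), and the logit-scale community means get normals with SD 2.25, since vaguer choices invite enormous upper limits.

Next I'll run three chains from dispersed starts, read the traces and R-hat as usual, and extend the run if it is marginal. I'll enlarge the padding until the highest tenth of the span between the lowest sampled N and the ceiling contains less than 1% of draws.

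Then I'll put a number on the incompleteness by averaging [1 − ψ(1 − (1 − p)^2)]^14 across the fitted distributions of occupancy ψ and detection p. I expect it to exceed 15–20%, where even converged estimates are broad and often too high.

After that come refits with different priors, and with and without vegetation cover, because leaving out a real predictor can pull N down. I'll also look at how many beetles the model considers very hard to catch. Assuming too many raises N, and assuming too few lowers it. Species that hardly ever enter traps are beyond any check.

A fixed list would be quicker, but the manager wants the total. I'll report 33 observed, probably more present, and the interval as a rough guide only.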